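Do cold and short days make a Syrian hamster hibernate? Watch a well-fed animal for a month and you might say no. Cut its rations stepwise after three weeks of cold, however, and torpor usually follows within about two weeks, since food shortage is a powerful trigger. A cue can seem ineffective merely because it was tested without its partner.

Exercise

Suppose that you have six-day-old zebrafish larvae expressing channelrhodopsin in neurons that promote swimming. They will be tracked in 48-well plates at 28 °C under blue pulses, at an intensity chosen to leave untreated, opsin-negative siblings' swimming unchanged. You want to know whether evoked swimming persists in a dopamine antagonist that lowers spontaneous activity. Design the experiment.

Solution

The stimulus has been declared neutral under one condition, but will be applied under two together. Responses that need both are invisible in such a calibration. Blue light stands where the cold stood, and the antagonist where hunger stood, although no shared mechanism is implied.

There is a specific reason for suspicion. Mice lacking any opsin can ignore laser pulses when drug-free, yet move more during them under the antagonist raclopride. The evidence is slim, the cause is unconfirmed, and fish may differ. A similar response would make blocked swimming appear to persist.

Use four groups: opsin-positive and opsin-negative larvae, each in vehicle and in drug. Give all the same off, on, off sequence, intensity and previous exposure. For each larva, subtract baseline from light-on distance per minute. Compare the two opsin-negative groups first, without pooling them, which should expose any drug-dependent light response. Conclude that evoked swimming persists only if the increase in drugged opsin-positive larvae reliably exceeds that in their drugged siblings.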